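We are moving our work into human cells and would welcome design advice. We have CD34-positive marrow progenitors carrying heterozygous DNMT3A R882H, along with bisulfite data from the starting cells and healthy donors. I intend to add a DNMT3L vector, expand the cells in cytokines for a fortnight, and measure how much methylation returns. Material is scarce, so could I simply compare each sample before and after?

Reserve part of every sample for a fortnight with empty vector. Mouse progenitors with the equivalent mutation partly remethylate under those conditions, apparently because culture maintains plentiful DNMT3A, some of it still functional. A before-and-after comparison would attribute any such recovery to DNMT3L.

The mouse evidence is limited and may not transfer, so pilot the control first. At regions hypomethylated in your starting cells, measure its final level C. With healthy level W, plan for an effect no larger than W − C, and report DNMT3L's share as (treated − C)/(W − C).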